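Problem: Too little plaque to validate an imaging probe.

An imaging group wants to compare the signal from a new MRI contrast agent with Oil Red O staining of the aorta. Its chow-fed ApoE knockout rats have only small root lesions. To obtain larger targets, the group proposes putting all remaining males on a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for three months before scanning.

Remedy: Choose another feed. This one can kill every knockout within two weeks, suddenly and apparently from pulmonary edema, although wild-type rats tolerate it for months. Pilot a lower-fat or cholate-free diet in a few knockouts for at least four weeks, leaving the others on chow. Check breathing and activity at least twice daily, and euthanize any rat laboring to breathe. Measure lipids at baseline, around day five and weekly, stopping if they keep rising steeply. Evidence is limited and laboratories disagree, so confirm survival in your line and keep watching afterward.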